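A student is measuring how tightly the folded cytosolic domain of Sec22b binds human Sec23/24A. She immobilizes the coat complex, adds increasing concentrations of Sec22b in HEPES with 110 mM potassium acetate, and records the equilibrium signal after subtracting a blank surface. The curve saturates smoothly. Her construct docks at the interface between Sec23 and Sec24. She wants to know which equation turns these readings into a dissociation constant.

Two ligands compete directly only when binding of one excludes the other. Acetate can occupy the arginine cluster of the Sec24 B site, which is why weak ligands of that site should be measured in chloride.

To see the effect, give the empty protein a weight of 1, the ligand-bound form a weight of x = [ligand]/Kd, and the acetate-bound form a weight of a = [acetate]/Kd,acetate. With a shared site, the fraction carrying ligand is x/(1 + x + a). Half-saturation then occurs at Kd × (1 + a), so binding looks weaker.

Sec22b, however, docks at the Sec23/24 interface, away from the B site. With independent sites, both can be bound at once, which adds a state of weight xa. The fraction carrying Sec22b becomes (x + xa)/(1 + x + a + xa). The factor (1 + a) cancels, leaving x/(1 + x).

The student can therefore keep her buffer and fit the ordinary equation, signal = maximum signal × [Sec22b]/(Kd + [Sec22b]), using free Sec22b concentrations. She should inspect the residuals and report Kd with its uncertainty, the buffer and the temperature.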